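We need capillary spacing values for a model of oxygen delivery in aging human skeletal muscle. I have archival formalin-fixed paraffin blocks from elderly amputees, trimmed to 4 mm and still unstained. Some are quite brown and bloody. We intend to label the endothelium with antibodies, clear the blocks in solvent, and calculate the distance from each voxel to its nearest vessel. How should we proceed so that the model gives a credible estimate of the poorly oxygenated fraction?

Your estimate depends on which vessels are visible. Fluorescent pigment mistaken for endothelium shortens the distances, whereas missed capillaries lengthen them and exaggerate hypoxia. Peroxide alone risks the first error. Copper quenching after staining, borrowed from section protocols, risks the second because it suppresses real labeling in cleared blocks.

Put the copper in while the muscle is still free of antibody. After dewaxing, delipidating, bleaching, and washing, give it three hours in the dark at room temperature in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5. Wash twice for an hour in PBS and again overnight, then stain and clear. Weeks of processing will not undo the quenching.

Not every lab sees this benefit, and the case for the timing is qualitative. Before modeling, compare matched pieces with and without pretreatment, alongside no-primary controls, at identical exposures. Check near the surface and deep inside that background decreases while vessel intensity minus background stays steady. Only then should you segment the vessels and pass the distances to your model.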